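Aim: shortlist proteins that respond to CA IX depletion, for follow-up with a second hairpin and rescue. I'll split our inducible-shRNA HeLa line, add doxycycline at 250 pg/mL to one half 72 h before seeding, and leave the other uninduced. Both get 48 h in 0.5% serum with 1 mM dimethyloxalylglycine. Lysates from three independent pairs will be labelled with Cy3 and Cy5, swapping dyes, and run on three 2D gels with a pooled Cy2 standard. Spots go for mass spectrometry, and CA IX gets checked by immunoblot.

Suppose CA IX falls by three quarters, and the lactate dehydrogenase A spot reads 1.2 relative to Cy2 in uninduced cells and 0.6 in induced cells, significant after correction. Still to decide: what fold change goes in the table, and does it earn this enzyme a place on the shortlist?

Only the knockdown cells receive doxycycline, which can inhibit mitochondrial translation and shift metabolism towards glycolysis, so a change in LDHA invites a look at the dose. Those effects typically need hundreds of ng/mL to several µg/mL. Our 250 pg/mL is about 0.5 nM, roughly a thousandfold lower or more. Mitochondrial inhibition would also tend to raise LDHA, whereas it falls here. The drug itself is therefore not a credible explanation for the halving. Both halves share the low serum and dimethyloxalylglycine, and the dye swap addresses labelling bias.

Both readings are relative to the same pooled Cy2 standard, which cancels, giving an induced/uninduced ratio of 0.6/1.2 = 0.5. Enter the LDHA spot as a 2.0-fold decrease (log2 fold change of −1), with its corrected P value and n = 3 pairs, alongside the 75% CA IX depletion.

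LDHA goes on the shortlist. A significant twofold change with confirmed knockdown is ample for this stage, and the planned second hairpin and rescue will test whether it is specific to CA IX loss.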